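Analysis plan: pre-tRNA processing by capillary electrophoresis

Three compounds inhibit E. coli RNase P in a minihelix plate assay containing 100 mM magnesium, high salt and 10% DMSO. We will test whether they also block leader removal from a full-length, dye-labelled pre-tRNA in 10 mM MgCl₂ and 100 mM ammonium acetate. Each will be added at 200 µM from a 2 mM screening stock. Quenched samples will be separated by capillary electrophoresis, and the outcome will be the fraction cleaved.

Solvent qualification will precede compound testing. The proposed additions bring in 10% DMSO, about five times what a pre-tRNA-like reaction with modest magnesium and salt may bear, even though minihelix cleavage in a high-ion buffer can withstand 30%. Separating the products offers no protection, because the slowing happens in the tube. Comparing compound with vehicle alone could mean comparing two barely detectable peaks.

1. We will collect pre-tRNA time courses in the final buffer with 0, 0.5, 1, 2, 5 and 10% DMSO, since the limit for this substrate is uncertain.
2. Fraction cleaved will be product area / (product area + precursor area). Its early slope, divided by the slope without solvent, must remain close to one.
3. DMSO will be retained if a passing level delivers the dose. At 1%, this takes a 20 mM stock.
4. Otherwise, dry compound will be dissolved in PEG 200, targeting 10% in the reaction, with solubility confirmed and the time courses repeated for PEG.
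5. Compound reactions will be quenched while cleavage is still linear in the selected solvent. Solvent-free, vehicle and compound rates will be reported separately.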